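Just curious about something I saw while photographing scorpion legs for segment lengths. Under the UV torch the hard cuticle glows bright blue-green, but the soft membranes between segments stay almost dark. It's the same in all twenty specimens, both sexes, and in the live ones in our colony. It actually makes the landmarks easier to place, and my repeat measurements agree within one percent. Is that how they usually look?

Yes, that's how scorpions normally look. The fluorescence comes mainly from a thin outer layer of the hardened cuticle, the hyaline exocuticle, which the flexible joint membranes lack. With repeats agreeing within one percent, you can happily keep using that contrast to place your landmarks.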